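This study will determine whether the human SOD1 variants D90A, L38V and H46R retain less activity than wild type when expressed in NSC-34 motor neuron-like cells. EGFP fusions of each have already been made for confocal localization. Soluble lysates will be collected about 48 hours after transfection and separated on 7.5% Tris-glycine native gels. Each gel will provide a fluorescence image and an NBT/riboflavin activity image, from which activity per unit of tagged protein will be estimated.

Activity will be measured with newly made tdTomato fusions. The EGFP constructs will be restricted to microscopy and denaturing immunoblots because they resolve poorly from endogenous mouse SOD1 under these conditions. Host activity would enter the numerator without contributing fluorescence and could make a defective variant appear functional.

Because the evidence favoring tdTomato is qualitative and the bias has not been measured, separation will be verified on every gel. Untransfected and inactive G85R-tdTomato lanes must lack clearing at all fusion positions. Failing gels will be repeated with a different percentage or run length. Loading will fall within the linear range of both signals, as established by serial dilution.

After image alignment, monomers, dimers and oligomers will be identified, and the same species will be measured across lanes with the host band excluded. The endpoint will be R(variant) / R(wild type) within each gel, where R is background-subtracted fusion clearing divided by corresponding fluorescence. Dimer fraction will be a separate outcome. The endpoint will be interpreted as copper-dependent activity per soluble fusion.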